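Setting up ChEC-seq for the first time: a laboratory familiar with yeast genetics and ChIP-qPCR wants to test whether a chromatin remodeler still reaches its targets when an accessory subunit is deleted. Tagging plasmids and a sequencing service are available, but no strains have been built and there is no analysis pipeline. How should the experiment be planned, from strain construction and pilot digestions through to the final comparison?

I would tag the catalytic subunit with MNase and compare wild type with the deletion, using a free MNase control in each background. Four strains in triplicate make 12 libraries.

1. Build the strains. Add a C-terminal 3xFLAG-MNase tag at the endogenous locus, then delete the accessory subunit, keeping two independent isolates. For controls, integrate nuclear-localized 3xFLAG-MNase driven by the catalytic subunit's promoter.

2. Validate them. Check junctions, growth and levels of both the fusion and free MNase, since a destabilized remodeler or a more abundant control would mimic failed recruitment. If the tag impairs function, try the other terminus or another core subunit.

3. Pilot the digestion. Harvest 50 mL at OD600 0.5 to 0.7, permeabilize with 0.1% digitonin for five minutes at 30°C, and add calcium to 2 mM. Take aliquots before calcium and at 30 seconds and 1, 2, 5 and 10 minutes, into tubes preloaded with EDTA/EGTA stop buffer. Include an untagged strain.

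4. Choose a time. Look for light, calcium-dependent smearing with most DNA still intact. Sequence two early points with controls, and pick the one that best separates known targets from background.

5. Run the comparison. Process all four strains together on three separate days, adding equal foreign spike-in DNA per cell at the stop. Request 5 to 10 million read pairs each, and tell the service to retain short inserts, which standard cleanups lose.

6. Build the pipeline on the pilot data. Trim with cutadapt, align with Bowtie2, call peaks against matched free MNase with MACS2, and inspect tracks in IGV, overlaying the two depth-scaled controls.

7. Test the difference. If protein levels and control tracks match between genotypes, count reads over the combined peak set in DESeq2, with spike-in size factors, a batch term and a genotype by construct interaction. This asks whether the fusion changes more than free MNase does, so a shifted control can create a false difference. If they don't match, compare promoter targets using log2(upstream/end) within each library, taking the 500 bp upstream of the start site and the 500 bp centered on the transcription end site, which see the same enzyme dose. Score free MNase separately, expecting low, similar values in both genotypes. First check that gene ends are unbound and their accessibility isn't selectively altered, since neither is assured with a remodeler.

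Confirm several lost and retained sites by ChIP-qPCR. If the pilot cannot distinguish the fusion from free MNase even at shorter times, the same FLAG tag lets you switch to ChIP-seq.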